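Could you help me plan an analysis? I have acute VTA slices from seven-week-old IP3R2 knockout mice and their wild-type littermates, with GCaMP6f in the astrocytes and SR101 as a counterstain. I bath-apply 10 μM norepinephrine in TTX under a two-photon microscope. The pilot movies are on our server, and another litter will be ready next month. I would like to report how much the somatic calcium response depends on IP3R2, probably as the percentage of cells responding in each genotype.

These signals arise when norepinephrine activates α1 receptors and IP3 releases stored calcium. In the VTA, release can persist without IP3R2, probably through other IP3 receptors. A weakened response still crosses a threshold, so your percentages could hide most of the effect.

First, confirm that your wild types respond. Nearly all somata can respond at 10 μM, but labs disagree for unknown reasons, and even 40 μM may do nothing obvious. If yours are quiet, run hippocampal astrocytes as a positive control and leave the knockouts uninterpreted. Otherwise, proceed as follows.

1. Select expressing, SR101-positive somata at 820 nm, where fluorescence is independent of calcium.
2. At 920 nm, record three baselines and a three-minute application.
3. Calculate ΔF/F0 = (F − F0)/F0 with a fixed pre-drug F0. A sliding baseline could erase plateaus.
4. Set onset where the whole-field signal exceeds its baseline mean by two standard deviations, and analyze the next minute.
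5. Count somata exceeding their own baseline mean by four standard deviations.
6. Make maximum amplitude and area under the curve your main comparisons, and show traces. Skip peak frequency, because knockout peaks separate poorly.

Be prepared for most knockout somata to respond, with a sustained rise about a third as high as the large wild-type oscillations and roughly half the area. The evidence for those ratios is thin, so check them in your pilot movies.

To test the mechanism, wash out and reapply norepinephrine with a blocker, comparing second-to-first response ratios against blocker-free slices. Prazosin (10 μM) should nearly abolish wild-type responses. Knockout responses should disappear with 2-APB (100 μM) or cyclopiazonic acid (50 μM, started immediately after the first application). Since 2-APB also blocks store-operated entry, confirm that BTP-2 (25 μM) spares the response.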